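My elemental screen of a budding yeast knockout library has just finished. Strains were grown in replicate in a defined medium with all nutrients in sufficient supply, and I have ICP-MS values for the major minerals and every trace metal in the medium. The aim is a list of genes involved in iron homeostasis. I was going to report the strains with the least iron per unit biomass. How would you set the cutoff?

A quick low-iron list could omit FET3 and FTR1, the core of high-affinity uptake. Their deletions can look normal for iron, copper, cobalt, manganese and zinc, yet stand out for molybdenum. Only one synthetic-medium screen underlies that observation, and lower iron or copper is reported under other conditions, so use three criteria.

Start by seeing how those two deletions, a CTR1 deletion and iron-limited wild type behave in your protocol. Then remove biomass and plate effects and convert each element to a Z-score, using the reference median and a robust standard deviation. Accept a strain for Mo above 3.5, for Fe below −3.5, or for Cu below −3.5. Refine those limits against your controls and false discovery rate. Genome-wide, anticipate a few dozen Mo hits.

For these, make iron deficiency your working hypothesis even when Fe is normal, and count poor copper supply among its causes. Mitochondrial dysfunction comes next, particularly with reduced K and Mn. Separate them using iron chelation, an iron-regulon reporter, and glycerol plates with and without iron or copper. State in your report that many iron genes may still escape detection.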